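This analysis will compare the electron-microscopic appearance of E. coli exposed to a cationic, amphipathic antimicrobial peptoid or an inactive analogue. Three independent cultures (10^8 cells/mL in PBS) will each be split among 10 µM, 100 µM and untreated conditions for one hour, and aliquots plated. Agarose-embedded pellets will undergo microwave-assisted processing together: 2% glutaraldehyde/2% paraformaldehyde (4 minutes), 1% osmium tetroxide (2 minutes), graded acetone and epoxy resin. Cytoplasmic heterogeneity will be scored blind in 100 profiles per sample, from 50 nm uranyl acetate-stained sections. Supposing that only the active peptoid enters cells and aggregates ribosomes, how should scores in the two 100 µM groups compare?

Ribosomes normally give the cytoplasm of E. coli a fairly even, fine granularity around the paler nucleoid. They take up uranyl acetate well, so aggregation should produce dense clumps separated by cleared regions, readily visible in 50 nm sections. At 100 µM there are roughly 6 × 10^8 peptoid molecules per cell, against tens of thousands of ribosomes, so the supply of compound is ample.

Chemical fixation and dehydration can themselves coarsen cytoplasm and condense the nucleoid. To create a false difference, however, they would have to act differently on the two groups. Here the samples come from the same split cultures, spend the same hour in PBS, are processed together and are scored blind. The short fixation times are normal for microwave processing. Any general processing texture should therefore appear in all groups, with the untreated cells showing its extent. The analogue stays outside the cells under our assumption, so it has no direct way to alter how their cytoplasm fixes or stains.

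Scores will be summarized for each sample and compared within cultures, giving three independent paired comparisons. Plate counts will relate the appearance to killing, and the 10 µM samples will show whether the change is weaker at a lower dose.

The 100 µM active peptoid group should score clearly higher for cytoplasmic heterogeneity than the 100 µM analogue group, which should resemble untreated cells.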